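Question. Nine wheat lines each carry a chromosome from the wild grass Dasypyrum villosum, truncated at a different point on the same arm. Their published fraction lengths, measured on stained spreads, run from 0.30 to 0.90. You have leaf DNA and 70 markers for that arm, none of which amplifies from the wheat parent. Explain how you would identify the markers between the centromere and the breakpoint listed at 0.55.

Model answer. Cross-amplification from the host is the obvious concern, but the wheat parent gives no products.

Less obviously, the task invites us to accept a stock's contents without ever having assayed them. Laboratory lines acquire losses and rearrangements besides those for which they were selected, and the consequences are easily assigned to the experiment. Thus HepG2 cancer cells nearly lack transcripts of the common enzyme NSD1, and someone unaware of this could read an ineffective knockdown as evidence that other enzymes compensate.

Here the untested belief is that the 0.55 line has nothing from beyond its break. A reattached distal fragment could escape staining, and its markers would be mapped much too close to the centromere. The nominally terminal wheat deletion 4AL-13 has one, which justifies checking these lines without proving them faulty.

I would score the 0.55 line with at least two independent lines retaining more of the arm, including the next breakpoint out, and preferably use all nine. Because published lengths can misstate both content and order, I would arrange the lines so that each one's markers are, as nearly as possible, a subset of the next one's. Single violations would be retested. A group present at 0.55 but absent from longer arms would receive a separate bin, positioned using the remaining lines. I would report as proximal only markers found in the 0.55 line and in every less deleted line tested.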